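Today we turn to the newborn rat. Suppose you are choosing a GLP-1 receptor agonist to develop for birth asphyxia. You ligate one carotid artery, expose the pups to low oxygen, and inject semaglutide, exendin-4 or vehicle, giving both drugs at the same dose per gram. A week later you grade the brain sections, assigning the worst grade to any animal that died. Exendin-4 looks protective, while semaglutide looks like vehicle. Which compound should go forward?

If you drop semaglutide now, you may discard a protective drug because of its dose. In injured mouse pups, it can cause deaths and a day or more of hypoglycaemia at a dose where exendin-4 does not. Low glucose worsens brain injury and could cancel the whole benefit. That explanation is probable rather than proven, and it comes from one mouse strain, so check it in your rats.

Above all, measure blood glucose in injured pups from every arm, before dosing and at 30 minutes, 2 hours and 24 hours. Healthy pups may mislead you. Count deaths by group, and report survivors' grades separately.

If glucose falls, give 2 mg/g of glucose orally and measure again to confirm correction. Titrate single semaglutide injections across roughly 0.1–0.5 µg/g, treating these mouse amounts as starting points. Then compare vehicle, the original dose and a lower dose, each with and without glucose. Record temperatures back in the nest, since cooling can flatter a drug. Rank your compounds only at doses that leave glucose normal and cause no excess deaths.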